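Dear student,

When a process survives a mutation, does it follow that the damaged part was unnecessary?

Consider an enzyme that helps bacteria make biotin. Mutate its catalytic serine, overproduce it, and the cells may grow anyway. The serine matters enormously, but their need for the vitamin is so tiny that a barely working enzyme meets it.

Or take colicin N, which uses surface sugars to attack E. coli and release its potassium. Deleting a supplier of sugar precursor hardly reduces the release, possibly because some receptor remains. Deleting the enzyme that attaches the sugar stops it. In both examples, incomplete loss can pass for independence. That brings me to your proposal.

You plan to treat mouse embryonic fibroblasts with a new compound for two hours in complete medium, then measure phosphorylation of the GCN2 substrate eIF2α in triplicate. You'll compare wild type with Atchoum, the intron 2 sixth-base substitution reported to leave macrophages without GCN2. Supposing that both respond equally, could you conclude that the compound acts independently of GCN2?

Your inference requires total absence, from a lesion that leaves all the coding information in place. Its weakened splice site resembles the interrupted sugar supply, since some finished product may still arrive. If that product works, it could sustain the response, as the feeble enzyme sustains growth, and you would dismiss the very kinase responsible.

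We know that Atchoum fibroblasts make GCN2, both at rest and after UV. We don't know whether it is functional, so equal responses would leave your question open. First blot wild-type, Atchoum and validated exon 12 deletion fibroblasts side by side for total and phosphorylated GCN2, expecting protein in Atchoum. Then test the compound on the deletion cells, and claim independence only if the response survives there.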